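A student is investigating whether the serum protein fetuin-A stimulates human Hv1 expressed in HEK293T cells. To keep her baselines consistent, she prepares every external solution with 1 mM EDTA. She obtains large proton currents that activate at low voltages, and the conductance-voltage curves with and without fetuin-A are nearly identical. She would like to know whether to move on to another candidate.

Question 1. Do her curves show that fetuin-A is inactive?

Answer. They do not. In these cells, external EDTA lowers the half-activation voltage by around 40 mV, after which even albumin, a known activator, adds essentially nothing. Her baseline may already be fully shifted.

Question 2. What should she record next?

Answer. She should make a bath without chelator or added divalent ions and measure the half-activation voltage with no addition, fetuin-A, 1 mM EDTA and both together, all at pH 7.5. The first pair tests for activation, and the second reveals masking. Albumin in the plain bath provides a positive control.

Question 3. If fetuin-A works only without EDTA, must it act by removing zinc?

Answer. No, because saturated gating predicts the same pattern, and how chelators shift gating is unsettled. An undiminished response in H140A, a mutant with weak zinc binding, would argue against metal removal. Dependence on the S3–S4 loop, together with association measured by FRET against an unrelated control protein, would support direct contact.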